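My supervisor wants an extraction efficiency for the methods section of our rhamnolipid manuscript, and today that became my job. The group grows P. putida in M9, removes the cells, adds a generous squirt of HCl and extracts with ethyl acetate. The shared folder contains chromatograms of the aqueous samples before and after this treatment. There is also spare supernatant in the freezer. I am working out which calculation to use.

Ordinarily I would calculate efficiency from what disappeared from the water, but that counts anything caught between the layers as recovered. Disappearance can exceed 98% with only around half reaching the ethyl acetate. That interphase grows with either excessive or insufficient acid, so our squirt needs replacing with a meter reading. I will thaw supernatant, titrate to pH 3.0, extract, and run the solvent layer on the HPLC too. Efficiency is its concentration times its measured volume, divided by the mass initially present. The best pH is only roughly known, so I will check neighbouring values.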